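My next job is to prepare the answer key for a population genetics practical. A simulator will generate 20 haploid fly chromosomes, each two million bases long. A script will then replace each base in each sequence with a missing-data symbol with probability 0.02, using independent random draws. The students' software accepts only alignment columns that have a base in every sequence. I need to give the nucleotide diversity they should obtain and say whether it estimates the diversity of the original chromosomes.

What matters is whether the discarded columns differ from the retained ones. In real haploid fly genomes called one at a time from short reads, they do. Positions with missing calls are disproportionately variable, so insisting on complete columns lowers diversity. With such data I would plot distances against depth, with and without the restriction, before trusting it.

Here, though, a random draw decides which bases disappear, and it never looks at the genotype. There are no reads, mapping or calling. A polymorphic column has exactly the same chance of surviving as an invariant one.

That chance is 0.98 to the twentieth power, or about two thirds, leaving roughly 1.3 million columns. The number of segregating sites will fall, but the number of sites examined will fall in proportion. I lose a little precision and introduce no bias per site.

I'll keep the complete columns, divide each pair's differences by the number of retained columns, including invariant ones, and average over the 190 pairs. That value goes in the key.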